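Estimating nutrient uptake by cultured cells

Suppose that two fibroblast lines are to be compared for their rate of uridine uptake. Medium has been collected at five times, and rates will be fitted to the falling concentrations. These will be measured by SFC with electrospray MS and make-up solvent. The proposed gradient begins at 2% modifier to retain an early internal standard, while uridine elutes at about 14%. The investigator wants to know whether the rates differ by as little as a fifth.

Before measuring the time courses, raise the start to about 10%, just below what uridine needs. From 2%, the standard elutes in mostly CO2, where spray pulsing can scramble its area even with make-up solvent and reproducible retention. That error enters every concentration and can bury a modest difference between slopes. The gain is not assured, so inject spiked medium six times at each start and compare the scatter of areas and ratios. If the standard meets the solvent front or still adds noise, use labelled uridine. Then run the samples and fit the rates.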